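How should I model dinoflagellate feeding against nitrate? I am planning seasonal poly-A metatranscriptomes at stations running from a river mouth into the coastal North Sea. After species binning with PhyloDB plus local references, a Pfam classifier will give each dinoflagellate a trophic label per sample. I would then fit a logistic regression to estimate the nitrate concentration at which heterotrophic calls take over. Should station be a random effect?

If you revisit stations, account for that in the model, but first check your response variable. For some North Sea dinoflagellates, heterotrophic calls depend on the binning database. Identical reads can yield a summer of heterotrophy with extended PhyloDB and none with EukProt. Because nitrate is seasonal too, you could fit a convincing threshold that disappears with the other reference. Random effects will not reveal this.

Make a second label table using EukProt, checking that it includes your species and leaving all other settings alone. Compare the labels on samples classifiable both ways, then fit the regression separately to each table on that shared set. Keep the disagreements in, because dropping them could remove the very season you care about.

Also plot each bin's summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression along the gradient. These plots can reveal a contradiction, although they are not independent enough to settle which table is right.

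Quote a threshold for a predicted switch only for species where both tables show the change and the expression supports it. For the rest, show both results as unresolved.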